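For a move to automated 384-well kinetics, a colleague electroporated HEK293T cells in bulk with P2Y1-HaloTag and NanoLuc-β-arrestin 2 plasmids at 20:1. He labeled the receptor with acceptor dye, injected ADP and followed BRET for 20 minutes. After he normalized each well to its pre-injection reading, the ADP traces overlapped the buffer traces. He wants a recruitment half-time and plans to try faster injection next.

A BRET trace rises when free arrestin moves onto labeled receptor, so it records only the recruitment still possible at injection. P2Y1 has activity without ligand, and at 20:1 it may have occupied the arrestin long before the run. Normalizing hides that raised starting point, and faster injection cannot undo it.

He should return to raw acceptor/donor ratios and include a donor-only control. Next he should prepare separate electroporations with the same low arrestin dose and receptor-to-arrestin DNA ratios of 20, 6, 2, 0.6, 0.2, 0.06 and 0.02, keeping total DNA equal with empty vector. Wells from each receive buffer, 10 µM ADP or 1–10 µM MRS2500, an inverse agonist, and are compared with buffer at 15 minutes.

Traces that start high, sink with MRS2500 and barely rise with ADP mark overloaded cells. The half-time should come from the batch with the biggest repeatable ADP increase, provided donor brightness is steady across batches. No optimum is established for this format, but he should expect one among the lower ratios.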